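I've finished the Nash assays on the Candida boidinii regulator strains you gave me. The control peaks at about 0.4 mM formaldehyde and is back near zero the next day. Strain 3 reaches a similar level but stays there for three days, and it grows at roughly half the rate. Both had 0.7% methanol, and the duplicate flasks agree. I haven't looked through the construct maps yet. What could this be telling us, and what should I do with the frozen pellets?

Strain 3 probably clears formaldehyde too slowly, which could explain its poor growth. The similar peak favours weak dissimilation or assimilation over excess alcohol oxidase. Alternatively, slower growth may simply leave methanol around longer, sustaining formaldehyde production.

Keep the pellets at −80 °C and check the construct map first, since the altered regulator should suggest which enzymes are affected. If MPP1 is expressed only from the TDH3 (GAP) promoter, suspect too little of this activator: even several copies can fall short of the methanol-induced native gene, weakening DAS1 and FLD1 expression. Then compare glutathione-dependent formaldehyde dehydrogenase, formate dehydrogenase and alcohol oxidase activities per mg protein at matched times. Split the pellets while frozen, saving some for qPCR of FLD1, DAS1, AOD1 and the regulator itself.

Low dehydrogenase activity points to dissimilation, and low DAS1 to assimilation. If both look normal, measure methanol in any saved supernatants and repeat at matched density with 0.3% and 0.7%. Better relative growth at 0.3% would support toxicity.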